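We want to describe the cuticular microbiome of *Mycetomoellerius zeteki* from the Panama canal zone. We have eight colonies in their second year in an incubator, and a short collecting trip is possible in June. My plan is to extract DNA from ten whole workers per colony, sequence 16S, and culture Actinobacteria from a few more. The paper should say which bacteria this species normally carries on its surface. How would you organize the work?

Build the paper around the June trip. Captive *M. zeteki* can carry bacteria on their propleural (chest) plates that field workers do not show there. *Amycolatopsis* appears repeatedly, and *Pseudonocardia* has appeared too, though that rests on just a few workers. They are probably picked up in captivity, but expansion of rare or gut bacteria is also possible.

Whole-worker extraction is the other major problem. Wild *M. zeteki* can have gut *Pseudonocardia* nearly identical to other species' plate bacteria, so you could mistake a gut resident for a surface symbiont.

1. Collect newly emerged workers and foragers from several wild nests, and preserve them on site. There is no established safe holding time for live ants.

2. Dissect the plates and gut into separate tubes with clean tools. Keep the remaining cuticle as a third sample, since bacteria may grow away from the plates.

3. Extract and sequence each sample directly, carrying blanks through the process. Cultures can supply isolates, but they will not tell you natural abundance.

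4. Check reads against the blanks and report each compartment separately. Score a bacterium found only in the gut as a gut associate. Call negative plates "not detected," because sparse cells can be missed.

5. For comparison with the literature, keep records identified by sequencing from cuticles of freshly collected field workers. Set aside those you cannot classify.

6. If you want to rely on captive ants later, bring home a few of the June colonies and compare them with their own field-preserved workers across all three compartments. If their *Pseudonocardia* agree in sequence, location and rough relative abundance, those colonies can stand in for its presence and location. Otherwise, keep using field ants.

Without field-preserved nestmates, your eight existing colonies cannot be checked this way. Describe the natural microbiome from the June workers, and label any incubator results as captive.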